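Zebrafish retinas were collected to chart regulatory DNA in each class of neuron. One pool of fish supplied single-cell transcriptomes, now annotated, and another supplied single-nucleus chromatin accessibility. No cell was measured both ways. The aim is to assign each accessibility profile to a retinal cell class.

Most people would first minimize integration loss + λ × RNA-label cross-entropy. But only transcriptomes carry labels, so the added term contains no ATAC cells. It can therefore fall while their placement worsens. That mechanism is unproven, but the addition usually fails to help transfer and tends to hurt GLUE. Hence set λ = 0, integrate, and label each nucleus by its 30 nearest RNA neighbors. Because methods differ, accept a positive λ only if mean per-type recall on independently annotated, held-out ATAC cells improves beyond seed variation.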